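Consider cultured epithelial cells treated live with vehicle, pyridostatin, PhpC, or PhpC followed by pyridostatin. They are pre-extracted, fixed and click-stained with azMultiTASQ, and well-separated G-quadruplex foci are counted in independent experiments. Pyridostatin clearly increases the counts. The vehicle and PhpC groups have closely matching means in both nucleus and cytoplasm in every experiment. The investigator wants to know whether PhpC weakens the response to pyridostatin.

With this staining, PhpC alone sometimes raises the count, chiefly in the cytoplasm, and a direct comparison of the two ligand-treated groups can then hide suppression. To see when that matters, write each treated mean as its baseline multiplied by the ligand's effect.

With vehicle baseline V, the ligand gives L = aV. With PhpC baseline P, the combination gives PL = bP. Suppression means that b is smaller than a. Dividing the equations gives

PL/L = (b/a) × (P/V).

The direct comparison is therefore distorted only by P/V. Here the PhpC and vehicle means match in both compartments, so that factor is one and PL/L = b/a. Absolute gains agree, because (PL − P) − (L − V) reduces to PL − L.

The ordinary analysis is correct for these cells. Calculate PL/L from the means of each experiment, keeping the compartments separate, and test its logarithm against zero across experiments. A ratio reliably below one indicates that PhpC weakens the response to pyridostatin.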